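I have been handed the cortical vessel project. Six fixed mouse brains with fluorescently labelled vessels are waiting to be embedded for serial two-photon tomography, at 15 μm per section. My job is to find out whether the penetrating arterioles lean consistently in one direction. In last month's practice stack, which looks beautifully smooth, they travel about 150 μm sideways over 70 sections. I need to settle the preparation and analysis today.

I cannot trust that lean yet, because tiny plane shifts accumulating along one axis could explain all 150 μm. Aligning on the vessels would erase real tilt too.

I will embed 90 μm fluorescent agarose spheres around each brain, since their centres should stay put across sections. After matching beads between planes, I will solve for all offsets together by least squares on their centre displacements, weighting by inverse variance and fixing one plane at zero. Only after subtracting those offsets will I calculate arctan(sideways travel/depth).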